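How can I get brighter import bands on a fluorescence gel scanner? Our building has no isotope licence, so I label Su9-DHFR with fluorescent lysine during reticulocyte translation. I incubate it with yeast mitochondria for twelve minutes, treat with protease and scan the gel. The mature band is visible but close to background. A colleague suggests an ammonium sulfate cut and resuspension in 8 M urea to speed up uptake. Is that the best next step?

What stands out is that you have Su9, a strong presequence, made in reticulocyte lysate. That combination can import worse after precipitation and urea, whichever way you detect it. The likely explanation is that the presequence collects targeting factors during translation and loses them in the treatment, cancelling the benefit of unfolded DHFR. Urea is a better bet for weak presequences such as Atp5.

Leave your translation as it is. Warm the mitochondria to 30°C for ten minutes with ATP and NADH at 2 mM each, then add undiluted lysate and mix immediately. To brighten the band, work upwards from 1% lysate, adjusting the amount of mitochondria too, until you reach a plateau.

The mechanism is not firmly established for Su9, and dye labelling could affect its behaviour, so test your colleague's idea on half a translation. Give each half a no-potential control, because folded DHFR can withstand protease. Judge by total protected mature fluorescence. If you also calculate efficiency, correct for lysines removed with the presequence, since those carry your label.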